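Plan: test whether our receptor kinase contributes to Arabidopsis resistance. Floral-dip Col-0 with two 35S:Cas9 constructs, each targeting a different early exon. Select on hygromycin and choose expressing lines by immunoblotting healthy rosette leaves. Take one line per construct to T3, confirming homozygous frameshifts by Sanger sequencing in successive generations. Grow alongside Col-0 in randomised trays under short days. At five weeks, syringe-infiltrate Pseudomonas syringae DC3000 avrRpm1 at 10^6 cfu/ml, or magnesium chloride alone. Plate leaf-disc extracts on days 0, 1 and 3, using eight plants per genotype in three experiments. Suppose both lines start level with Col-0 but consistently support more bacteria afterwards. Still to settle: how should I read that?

It helps to check first whether the assay has room to show a difference. A square centimetre of leaf takes up a few microlitres, so your inoculum delivers roughly a few thousand bacteria to that area. Resistant Col-0 might reach roughly 10^5 to 10^6 per square centimetre, well below a ceiling near 10^8. RPM1 acts within hours, but this dose is about tenfold or more below that usually needed for confluent collapse. Neither saturation nor wholesale tissue death should distort the comparison, and level day 0 counts argue against unequal delivery.

Mosaicism is a real possibility with 35S:Cas9, which often edits somatic tissue more efficiently than the germline. However, the same homozygous frameshifts in successive generations establish inheritance. An early frameshift could leave some residual function, but that would more readily hide a phenotype than produce the same one from two different exons.

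Off-target edits and T-DNA disruption could each affect one line, but different guides and independent insertions are unlikely to cause the same defect. Both lines may still share Cas9 and hygromycin resistance, which Col-0 lacks. Neither protein has an obvious route to weakening antibacterial defence in plants grown without selection, so I would not demand another control on that basis. Randomised trays deal with local differences in growing conditions.

The remaining issue is scope. Growth of this strain reflects both basal defences and RPM1-triggered immunity, so higher counts cannot tell you which has weakened. That would matter if you were placing the kinase in the RPM1 pathway, but your question is whether it contributes to resistance.

I would go ahead as planned and read the result as good evidence that the kinase helps restrict DC3000 avrRpm1 in infiltrated leaves under these conditions. I am fairly confident that the risk of an artefact shared by both lines is small.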